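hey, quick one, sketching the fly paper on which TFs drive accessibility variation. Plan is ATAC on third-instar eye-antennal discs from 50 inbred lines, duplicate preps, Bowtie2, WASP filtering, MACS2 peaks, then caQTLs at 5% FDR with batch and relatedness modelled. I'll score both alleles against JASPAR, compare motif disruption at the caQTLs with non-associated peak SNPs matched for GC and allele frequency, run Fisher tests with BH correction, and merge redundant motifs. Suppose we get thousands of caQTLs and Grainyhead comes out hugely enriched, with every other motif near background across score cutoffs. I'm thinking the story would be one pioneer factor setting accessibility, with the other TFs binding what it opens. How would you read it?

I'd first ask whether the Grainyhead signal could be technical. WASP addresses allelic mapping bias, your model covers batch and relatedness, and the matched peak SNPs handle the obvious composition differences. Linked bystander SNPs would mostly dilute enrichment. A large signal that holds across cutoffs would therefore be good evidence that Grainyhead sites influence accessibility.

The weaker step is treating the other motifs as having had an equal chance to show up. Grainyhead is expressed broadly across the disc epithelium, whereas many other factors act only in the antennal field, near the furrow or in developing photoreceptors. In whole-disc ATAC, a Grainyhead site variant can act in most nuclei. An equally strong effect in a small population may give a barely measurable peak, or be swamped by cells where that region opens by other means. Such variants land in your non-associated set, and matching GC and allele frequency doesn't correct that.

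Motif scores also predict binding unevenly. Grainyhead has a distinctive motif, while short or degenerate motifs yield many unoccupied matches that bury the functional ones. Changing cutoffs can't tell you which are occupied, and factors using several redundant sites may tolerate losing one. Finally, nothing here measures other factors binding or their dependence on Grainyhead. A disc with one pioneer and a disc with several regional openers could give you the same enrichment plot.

What would tell those two discs apart? A regional opener's detectable caQTLs should concentrate in regions open in its own cells, where its motif matches are also likelier to be occupied. Pooling buries that small group among thousands of others, so testing those regions alone could reveal it, although variants missed in bulk stay missed.

I'd accept Grainyhead as a broad contributor and add one analysis before saying anything about followers. Take single-cell ATAC data from third-instar eye-antennal discs, from any suitable strain, and derive a region set for each cell type. Retest motif disruption with both your caQTLs and their controls restricted to each set, so they share the same motif background, and correct over every motif and set pair. Any motifs that emerge point to candidate regional openers.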